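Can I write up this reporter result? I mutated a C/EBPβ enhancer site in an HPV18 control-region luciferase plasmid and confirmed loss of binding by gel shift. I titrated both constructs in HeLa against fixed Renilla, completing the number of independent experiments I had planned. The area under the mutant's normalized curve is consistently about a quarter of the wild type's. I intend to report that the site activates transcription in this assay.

A hasty verdict that your cells might be unable to use the site would be wrong, and would send you after controls you do not need.

That worry belongs to hosts such as C33A, where disrupting an activating C/EBPβ site can leave an HPV reporter unchanged, perhaps through a shortage of the SWI/SNF ATPases BRM and BRG1. There you would need a comparison in responsive cells, since stimulation by overexpressed factor would settle nothing. You used HeLa, and the fall in activity itself shows that your cells support activation through the site.

Go ahead with the ordinary analysis. Calculate log2(mutant area/wild-type area) for each independent experiment, take the mean and its 95% t interval, and raise 2 to those values to return to ratios. Report that estimate with the gel shift, naming the cell line and stating that it was a transient assay.

Findings differ somewhat among laboratories, so check your wording against your own interval. Your interpretation is sound for these cells.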